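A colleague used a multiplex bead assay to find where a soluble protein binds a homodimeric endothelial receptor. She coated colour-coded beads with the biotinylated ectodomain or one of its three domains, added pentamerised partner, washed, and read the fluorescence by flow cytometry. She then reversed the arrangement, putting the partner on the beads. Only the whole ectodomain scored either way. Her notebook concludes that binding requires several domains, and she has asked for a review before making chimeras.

Screening with pentamers and pursuing only the hits is routine, but it can discard the binding domain. Washed beads, like plates, may miss a fragment separated from its homodimer, whichever side is immobilised. Before making chimeras, she should run all three domains by surface plasmon resonance. She should capture them, the ectodomain and a tag-only reference at equal molar density, then titrate freshly gel-filtered monomeric partner. Specific, saturable binding at near-intact affinity would identify the main site. Evidence for such recovery is sparse, but for now her notebook should say only "binding not detected on beads".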